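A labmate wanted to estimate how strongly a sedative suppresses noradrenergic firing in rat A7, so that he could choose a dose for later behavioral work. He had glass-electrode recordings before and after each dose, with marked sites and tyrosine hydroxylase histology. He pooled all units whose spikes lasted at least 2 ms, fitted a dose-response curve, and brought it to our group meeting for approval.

The curve depends on which cells entered the pool, so that choice needs revisiting first. A 2 ms rule admits ordinary neurons whose spikes are uniformly slow and omits noradrenergic candidates with briefer spikes. If the intruders are less sensitive to the sedative, the curve will understate suppression and he may choose too high a dose. Adding a notch requirement would throw away more of the wanted cells.

He should return to the predrug averages of all units, filtered alike at 0.3–3 kHz with the main peak up. For each, he should divide the onset-to-trough time (D3) by the time from onset to the post-peak zero crossing (D2). Uniform slowing leaves this quotient near 1.5, whereas a disproportionately delayed trough lifts it above about 1.7.

Because that cutoff is only lightly supported, he should locate the gap in his own histogram with drug responses concealed, and split only if one exists. He can then refit using high-ratio cells located among stained neurons. Reassigning borderline cells will show whether the chosen dose is stable.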